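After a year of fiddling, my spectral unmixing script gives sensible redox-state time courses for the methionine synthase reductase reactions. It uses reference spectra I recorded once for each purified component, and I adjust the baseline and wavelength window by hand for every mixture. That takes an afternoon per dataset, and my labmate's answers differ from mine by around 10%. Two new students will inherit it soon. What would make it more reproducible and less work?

Replace the hand adjustments with fixed rules, since they are the likeliest source of that 10%. Confirm this by having both of you process one dataset with identical settings.

- Fix one wavelength window, perhaps 400 to 700 nm to exclude NADPH.
- Fit a baseline offset and slope alongside the references, keeping concentrations nonnegative and total flavin constant.
- Rerecord the references in your reaction buffer, and check the oxidized spectrum with each prep. Structured residuals suggest a missing species, such as a charge-transfer complex. If they appear only with a partner protein, binding may be altering the semiquinone's spectrum. Mix preformed semiquinone with partner and compare with their summed spectra, allowing for dilution and electron transfer.
- Process whole folders from one settings file under version control, saving residual plots automatically.
- Keep known mixtures and three trusted datasets as tests.

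Before handing over, have each student reproduce those results using only a page of instructions.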